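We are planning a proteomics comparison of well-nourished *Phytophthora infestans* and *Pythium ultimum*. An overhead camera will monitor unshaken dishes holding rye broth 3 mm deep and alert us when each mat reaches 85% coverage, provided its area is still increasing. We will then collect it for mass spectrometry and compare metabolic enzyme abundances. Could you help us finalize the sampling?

Your 85% trigger falls after these species have stripped nearly all the free amino acids from broth this shallow. The mats grow on regardless, so the camera would approve depleted cultures and could skew your enzyme comparison.

Reset the alert to about 20%, where around half remains. At each harvest, save the liquid, precipitate its protein with sulfosalicylic acid, and run it on an amino acid analyzer alongside uninoculated broth. A sensible, though unvalidated, acceptance range is 40–70% remaining. Replace any more depleted culture before submitting samples.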